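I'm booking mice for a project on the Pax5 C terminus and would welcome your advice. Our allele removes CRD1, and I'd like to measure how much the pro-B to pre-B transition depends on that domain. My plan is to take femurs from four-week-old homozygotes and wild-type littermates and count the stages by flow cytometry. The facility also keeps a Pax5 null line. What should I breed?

Breed the deletion over the null, and analyse Δ/− alongside Δ/Δ, +/− and +/+. Homozygous pro-B cells lacking CRD1 carry two to three times the usual Pax5, so your planned comparison could underestimate the domain. In Δ/− mice, protein is closer to normal and the defect is more severe, probably because there is less surplus to compensate.

1. Mate Δ/+ with +/− for a quarter each of Δ/−, +/−, Δ/+ and +/+. Get Δ/Δ from a Δ/+ intercross.
2. At four weeks, count pro-B, pre-B and immature B cells in the four comparison groups together. Gate pro-B cells without CD19, which the severest mutants mostly lack.
3. Stain stage-matched cells intracellularly with an antibody to amino acids 154–284. Subtract the background of non-expressing cells and scale to +/+.

A lone copy might deliver too little Pax5 at the start and overstate the block, and healthy +/− mice would not eliminate that possibility. Publish both doses with their protein levels, trusting the shared conclusions and labelling the rest dose-dependent.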